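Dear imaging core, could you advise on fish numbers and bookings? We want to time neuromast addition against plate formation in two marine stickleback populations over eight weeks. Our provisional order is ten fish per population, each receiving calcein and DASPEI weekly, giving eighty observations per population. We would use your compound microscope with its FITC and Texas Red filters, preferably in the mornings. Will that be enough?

People usually ask first whether the two dyes can be distinguished, but this pair has worked with that type of microscope and those filters. Your numbers depend more on the assumption that one animal can supply eight equally good readings. If being assayed alters how well it can be assayed next time, the later readings carry a bias that extra replicates cannot remove.

Calcein is fine weekly for about two months. Repeated DASPEI, however, is reported to make neuromast labelling unreliable, for reasons not yet known. Overlooked neuromasts would exaggerate the delay between a plate forming and new neuromasts appearing. Since each plate's original neuromast normally drops out of view, the failures could look quite convincing. Only ten of your eighty observations would be first exposures.

Please budget forty fish per population. House eight individually for weekly plate imaging, with 0.2% calcein for 10 minutes and no DASPEI. Use the remaining 32 at four per week, giving each calcein and then one 15-minute bath in 0.025% DASPEI before imaging and retiring it. Book Monday for the plate cohort and the sampled fish's calcein, and Wednesday for DASPEI imaging. Analyse the sampled fish by plate count.

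The warning is unquantified and other labs' findings are mixed, so add a few fish to check it. Restain them for all eight weeks and compare them with stage-matched fish from your Wednesday samples before counting on any reuse for neuromasts.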